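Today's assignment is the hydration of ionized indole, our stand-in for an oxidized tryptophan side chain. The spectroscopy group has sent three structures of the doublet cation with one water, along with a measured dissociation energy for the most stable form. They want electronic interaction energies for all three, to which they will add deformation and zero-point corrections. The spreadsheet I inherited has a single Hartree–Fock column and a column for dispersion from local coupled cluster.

That sum is HFLD, and I need to decide what goes in the Hartree–Fock column. Dispersion requires a restricted determinant, so I will use quasi-restricted orbitals (QROs) there. Copying the QRO energies into the other column would look consistent, but nothing requires it. For aromatic radical cations with water, it can cost around half a kcal/mol or more relative to unrestricted Hartree–Fock (UHF). Spin polarization might be the reason, though that is not established.

So I will run UHF on each complex and its counterpoise fragments, then calculate ΔE_int = E_UHF(complex) − E_UHF(cation) − E_UHF(water) + E_disp(QRO). UHF's bad reputation in MP2 does not apply to this sum.

Next I will read ⟨S²⟩ for the complexes and the bare cation. Only if I find strong contamination will I add QRO and restricted open-shell totals. About 0.2 above the ideal 0.75 is a rough warning. Finally, I will check one structure against DLPNO-CCSD(T), especially if the references disagree, and switch to that method if its decomposition shows a large nondispersive term.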